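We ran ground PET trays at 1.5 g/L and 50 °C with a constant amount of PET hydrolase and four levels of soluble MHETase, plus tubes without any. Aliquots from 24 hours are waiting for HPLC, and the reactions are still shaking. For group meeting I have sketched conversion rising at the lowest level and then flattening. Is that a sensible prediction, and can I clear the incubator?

I would sketch 24-hour conversion sloping downward from zero MHETase, with terephthalic acid purity climbing. The added enzyme can interfere straight away, even at your lowest level, whereas preventing MHET inhibition becomes valuable only later. A peak at moderate doses may take about two days to appear.

Keep those reactions going and sample at 36 and 48 hours. At each time, divide summed moles of terephthalic acid, MHET and BHET by the no-MHETase total. Below one means net slowing. Reports conflict, so let that comparison test the prediction before choosing your harvest-time dose.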